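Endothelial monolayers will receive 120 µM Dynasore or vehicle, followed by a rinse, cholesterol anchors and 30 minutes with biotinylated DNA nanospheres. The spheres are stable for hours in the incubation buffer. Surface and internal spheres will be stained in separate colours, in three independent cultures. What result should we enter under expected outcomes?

Most reviewers would ask about DNA degradation, but the spheres comfortably outlast this incubation.

More relevant is that the drug precedes both the process of interest and another on which the readout relies. Suppressing that background process can mimic a specific block. Ferrostatin-1, used to stop oxidative cell death, also lowers prostaglandin release from healthy cells, possibly by removing peroxides needed for synthesis, and so can exaggerate that death pathway's role.

Here the background process is attachment. Assuming it constant would lead you to predict surface accumulation and overcredit dynamin. In fact, for undetermined reasons, pretreatment with endocytosis inhibitors lowers binding as well as uptake here, synthetic anchors notwithstanding. Amend the draft as follows.

1. Predict internal signal at roughly half of control, and surface signal down by an unspecified amount.
2. Add a sphere dilution series in vehicle-treated cells, plotting internal against surface signal.
3. Claim an entry defect only if Dynasore-treated cells contain less than their binding predicts.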